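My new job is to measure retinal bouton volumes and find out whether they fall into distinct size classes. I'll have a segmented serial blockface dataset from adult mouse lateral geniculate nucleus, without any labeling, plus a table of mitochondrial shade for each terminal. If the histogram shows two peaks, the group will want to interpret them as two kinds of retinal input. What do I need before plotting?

I need to know whose boutons I'm measuring. Interneuron dendritic terminals in this preparation overlap retinal ones in volume, and some have pale mitochondria, so filtering the table by shade could mix two sources in one histogram. Keeping only large boutons wouldn't fix that, and would cut the many small pale ones out of the very distribution I'm after.

Why would interneuron terminals be pale? A real resemblance seems likeliest, but staining or the scorer's judgment might be responsible. I needn't settle that, as they have to come out anyway.

So I'll step through every pale or uncertain bouton and remove those that both give and get synapses. I'll believe a contact only with parallel membranes and docked vesicles on the giving side in at least two adjacent slices. Edge-cut boutons showing no input stay unresolved.

Other labs' findings are mixed, so I want our own figure. On complete boutons along triad-bearing dendrites, I'll compare the retinal fraction by shade with the fraction after a labmate independently reclassifies the receivers. Then I'll plot the screened pale boutons, small ones included, as putatively retinal.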